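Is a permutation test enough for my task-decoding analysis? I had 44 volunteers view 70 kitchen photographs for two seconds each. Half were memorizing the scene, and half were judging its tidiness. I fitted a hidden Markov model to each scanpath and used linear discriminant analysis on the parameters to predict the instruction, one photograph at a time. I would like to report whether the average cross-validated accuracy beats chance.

Run the entire analysis under ten or more seeds, chosen beforehand, and publish each one's accuracy, shuffled baseline and p-value. Every run needs freshly fitted models, cross-validation, and roughly 2,000 shuffles of the instructions among volunteers.

Fitting starts from random values, which can tip significance either way even when you average 70 photographs. Your permutation test reuses one set of fits, so it misses that variation.

Check that shuffled labels score close to 50%, and hunt for leakage if they score well above it. Should significance come and go between seeds, say the result is fragile.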